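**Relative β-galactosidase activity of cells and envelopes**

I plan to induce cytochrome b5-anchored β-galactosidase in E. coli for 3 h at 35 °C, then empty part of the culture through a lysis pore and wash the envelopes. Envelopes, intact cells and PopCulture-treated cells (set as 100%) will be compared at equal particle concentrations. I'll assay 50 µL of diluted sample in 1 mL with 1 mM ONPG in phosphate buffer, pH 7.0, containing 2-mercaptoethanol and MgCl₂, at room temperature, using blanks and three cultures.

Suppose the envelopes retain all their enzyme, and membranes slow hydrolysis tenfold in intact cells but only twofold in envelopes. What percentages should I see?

Each percentage is a rate divided by the PopCulture rate, so I need that reference to represent the same amount of enzyme with free access to ONPG.

Only the reference contains detergent, which means any effect on the enzyme would not cancel. But β-galactosidase tolerates mild lysis detergents well, and adding 50 µL to the 1 mL assay dilutes the reagent about twentyfold beyond the earlier dilution. The catalytic domain is also a soluble protein on a tether, so it should not need the membrane for activity. The reference would have to lose half its activity to make the envelopes look fully accessible. A more plausible shift of roughly 10% would only move them to about 45–56%. Adding detergent to an already disrupted sample would check this easily.

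I also wonder whether equal particle concentrations really mean equal enzyme. Empty envelopes scatter less light than cells, so matching by optical density would overload them. With actual particle counts, a shared induced culture and the stipulated complete retention, however, each particle carries the same average amount. Substrate, magnesium and temperature are common to all samples, and the stated slowing factors already account for restricted ONPG entry.

I therefore expect about 100% for PopCulture-treated cells, 50% for envelopes and 10% for intact cells, using initial linear rates. The envelopes should be about five times as active as intact cells, and their shortfall from 100% reflects substrate access, with no enzyme lost.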